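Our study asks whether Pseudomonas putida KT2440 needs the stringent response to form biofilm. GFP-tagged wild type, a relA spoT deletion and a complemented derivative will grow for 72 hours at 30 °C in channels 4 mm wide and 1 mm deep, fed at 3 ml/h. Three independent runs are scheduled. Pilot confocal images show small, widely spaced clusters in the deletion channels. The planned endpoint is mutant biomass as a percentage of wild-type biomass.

The endpoint will be calculated from biomass that withstands a flush. Wall shear stress is about 6μQ/(wh²), using viscosity, flow, width and depth, which gives only about 1 mPa here. Loose clusters can persist under that stress. If they made up half the mutant's signal, direct imaging would halve the apparent fold defect.

Calibration: We will raise the flow stepwise through spare wild-type channels, selecting a rate and duration at which drifting stops and biomass plateaus without structures tearing. There is no established setting to borrow.

Measurement: Every channel will be flushed identically with complete medium at 30 °C, with ml/h and duration logged. GFP stacks of the same fields will give the retained fraction, defined as biomass after divided by biomass before. We will then return to 3 ml/h, stain with SYTO 9 and propidium iodide, and record membrane damage and filaments.

Interpretation: Viable, retained clusters will indicate reduced biofilm formation. Clusters that wash out will be called loosely associated cells. Either conclusion requires an intact wild type, planktonic growth of the mutant and flush-resistant biofilm after complementation.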